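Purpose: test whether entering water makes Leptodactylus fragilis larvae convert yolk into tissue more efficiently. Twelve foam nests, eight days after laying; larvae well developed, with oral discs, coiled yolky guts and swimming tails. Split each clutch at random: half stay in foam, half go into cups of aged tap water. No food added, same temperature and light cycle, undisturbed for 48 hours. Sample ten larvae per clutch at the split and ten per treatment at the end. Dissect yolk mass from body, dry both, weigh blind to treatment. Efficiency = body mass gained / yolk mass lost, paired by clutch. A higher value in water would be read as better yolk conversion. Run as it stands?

Random splitting, pairing by clutch and blind weighing deal with parentage and observer bias, while drying removes simple water uptake. Noise in the small mass differences could hide an effect, but should not favour water consistently across twelve clutches.

The harder issue is whether the ratio measures yolk conversion. At this stage the yolk lies within a coiled gut, so the dissected "yolk" will include intestine. New gut tissue is then subtracted from both body gain and yolk loss. With efficiency below one, this lowers the ratio, so faster gut growth in water could mask an advantage but would not create one.

The ratio also assumes that yolk is the only source of mass. Yet larvae with oral discs, coiled guts and swimming tails may already be able to feed, and adding no food does not ensure that none is eaten. Aged tap water alone should offer little, but carried-over foam, nest debris, microbes growing on these and any dead siblings would remain available for two undisturbed days. For larvae of around a milligram dry mass, tens of micrograms could be a substantial share of the gain.

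Such feeding would inflate the ratio twice. Assimilated food adds body mass, while material still in the gut is weighed as yolk and shrinks the apparent loss. If entering water triggers grazing, the predicted result could appear with no change in conversion. Foam larvae might also ingest their surroundings, but the two intakes cannot be assumed to cancel, and neither is measured.

I would therefore revise the plan before running it. House rinsed water-treatment larvae singly in clean cups of filtered water, renewed daily, and examine the guts of spare larvae from both treatments for ingested material. Read a higher ratio as better yolk conversion only if those guts show negligible feeding.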